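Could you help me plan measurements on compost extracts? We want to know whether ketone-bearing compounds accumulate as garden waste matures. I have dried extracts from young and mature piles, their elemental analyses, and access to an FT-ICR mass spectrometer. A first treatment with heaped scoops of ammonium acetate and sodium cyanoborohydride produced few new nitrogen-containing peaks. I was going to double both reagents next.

In natural organic matter, amine labeling can be strongest at an intermediate dose, with too much reagent giving spectra much like too little. Doubling could therefore make things worse. This behavior is unexplained and may differ in compost, so test both extracts.

First replace scoops with equivalents. Millimoles of oxygen equal sample milligrams times oxygen mass fraction, divided by 16. Dissolve 2 mg in 1 mL anhydrous methanol under argon, add 10 equivalents of ammonium acetate, wait 30 minutes, and add 2 of cyanoborohydride. Alongside, prepare vials with a fifth and five times those amounts, plus replicate controls without reagent.

Stir for 48 hours at room temperature and evaporate. Redissolve at pH 2 in a fume hood, since hydrogen cyanide may form, then perform solid-phase extraction and record negative-mode spectra.

For each compost, choose the dose that maximizes both nitrogen-containing intensity and extracted nitrogen. Only then compare products shifted by 1.0316 Da per ketone, remembering that aldehydes respond too. If conversion remains low, extend the time and accept some carbon loss.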